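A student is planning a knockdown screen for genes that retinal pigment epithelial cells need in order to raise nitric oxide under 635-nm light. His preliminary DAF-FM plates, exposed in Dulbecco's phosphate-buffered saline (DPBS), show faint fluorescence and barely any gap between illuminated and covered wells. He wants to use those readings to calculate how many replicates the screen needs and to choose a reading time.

The size and sign of a light-induced DAF-FM change can depend on what the cells are given to respire. In these cells, expect a rise of roughly 15% with pyruvate, nothing without substrate, and a fall of about a fifth with succinate.

**1. Can his readings set the replicate number?**

No. Plain DPBS supplies no fuel, so there may be no response for a knockdown to remove. Extra replicates cannot fix that. He needs an effect size from the buffer the screen will use, which should contain pyruvate by default.

**2. How should he obtain it?**

He should expose cells at 37°C in DPBS with 5 µM DAF-FM diacetate, comparing 8 mM sodium pyruvate, no substrate and any other intended fuel. Each needs foil-covered shams on the same plate. Glucose and arginine are untested replacements, and the expectations above rest on one line, wavelength and dye, so his pilot has the final say.

For each buffer and time, he calculates 100 × (exposed − sham)/sham and reports raw fluorescence, since faint shams inflate percentages. With the fuel settled, he tries several doses around 3 J/cm², the likely plateau, at constant irradiance. A nitric oxide scavenger and illuminated cell-free dye check specificity. Independent repeats then supply the mean and variance for a power calculation, aimed at the smallest loss of response he cares about.

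**3. When should he read the screen?**

He should first read the pilot immediately and repeatedly for several hours, using slopes to estimate production because the dye accumulates signal. With pyruvate, the gap from sham may dip within a quarter of an hour and rebound around an hour and a half. The rebound appears to need nitric oxide synthase while the initial rise does not, so he should keep both windows, which may reveal different genes.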